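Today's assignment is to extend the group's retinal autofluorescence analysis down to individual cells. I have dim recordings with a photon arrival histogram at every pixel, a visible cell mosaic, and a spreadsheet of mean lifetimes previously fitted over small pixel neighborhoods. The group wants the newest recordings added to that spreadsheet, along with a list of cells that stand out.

Before adding any rows, I must analyze the same recordings both by neighborhood and by cell, then report the paired differences. Pooling a cell's photons tends to lengthen the fitted mean lifetime in dim retinal data, perhaps because the slow tail finally gets enough counts. A spreadsheet mixing the two analyses could show a change that never happened. The cause is unproven, findings vary between labs, and the gap can shift with photon count and estimator, so I cannot borrow a correction.

For the cell values, I will segment the clearest channel, discard partial cells and one-pixel borders, and add up each cell's unsmoothed histograms. Every sum h(t) with 300 or more photons gets a maximum-likelihood biexponential fit, giving τm = a₁τ₁ + a₂τ₂ with amplitudes summing to one.

The separate amplitudes and lifetimes will be dependable only as image averages. My list of unusual cells should come from the more repeatable phasors, g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), with ω equal to 2π times the pulse rate.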